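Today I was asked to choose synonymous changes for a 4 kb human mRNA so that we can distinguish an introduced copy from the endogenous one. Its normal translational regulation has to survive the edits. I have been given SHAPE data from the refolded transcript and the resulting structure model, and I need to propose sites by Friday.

Reactive loops look safe, but my data only describe the commonest shape in buffer. A loop could have a distant partner in cells, and resampling or adjusting the restraints slightly might never show it.

I will therefore also fold the full sequence without SHAPE or a distance cap, then avoid both strands of probable long-range helices from either model. Reactivity or a nearby alternative partner will not clear a site for editing. I have little evidence on how much this catches, so I will compare regulation of edited and unedited copies.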